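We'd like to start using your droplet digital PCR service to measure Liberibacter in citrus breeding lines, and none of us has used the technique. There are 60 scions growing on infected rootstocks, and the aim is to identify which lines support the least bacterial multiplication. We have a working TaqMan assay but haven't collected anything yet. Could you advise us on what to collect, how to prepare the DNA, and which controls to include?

Collect six to eight mature leaves from around each scion, at comparable distances above the graft, and pool their midribs and petioles. Aim for four or more plants per line, sampled around 6, 9 and 12 months after grafting. If each line is a single plant, treat the ranking as preliminary. Test each rootstock's bark or fibrous roots too, since poor exposure can look like resistance.

Keep scion stem tissue, even from shoot tips, out of these samples. It can test positive in resistant lines, probably because bacteria move up from the rootstock and PCR, including ddPCR, also counts dead cells. Confirm your best lines by grafting budwood onto healthy sweet orange, then cutting the scions back and testing new leaves.

Keep tissue cold, then freeze it. Grind 100 mg, extract with a plant kit or CTAB with PVP, and quantify by fluorescence. Aim for 30 µL at 10 to 20 ng/µL, and check quarantine requirements before shipping.

Your TaqMan assay should transfer. Start with 900 nM primers, 250 nM probe with a nonfluorescent quencher, and a 55 to 62 °C annealing gradient. Pilot about eight extracts undiluted, at 1:10 and at 1:100, because ddPCR needs some negative droplets to calculate concentration and heavy infections can saturate it. No standard curve is needed.

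Include no-template wells, an extraction blank, a known positive and several healthy citrus extracts to establish background. Grow a susceptible scion alongside, plus a tolerant one if available. Duplex with a single-copy citrus gene and rank lines by Liberibacter copies per plant genome in leaves across dates. If money is tight, screen by qPCR and reserve ddPCR for the lowest lines.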